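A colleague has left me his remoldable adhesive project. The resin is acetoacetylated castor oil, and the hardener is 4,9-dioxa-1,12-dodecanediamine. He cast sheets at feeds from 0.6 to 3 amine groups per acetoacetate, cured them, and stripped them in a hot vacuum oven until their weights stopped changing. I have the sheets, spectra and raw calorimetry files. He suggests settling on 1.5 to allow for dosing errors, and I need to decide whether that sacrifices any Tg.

His margin depends on surplus hardener being removable without lasting damage. That can fail with short diamines, notably 1,3-diaminopropane. Its loose end apparently adds to its own enamine and makes a six-membered aminal, which stays through stripping and occupies a site without crosslinking. In that case, extra feed lowers Tg.

Our hardener has twelve atoms between its nitrogens. Adding three gives a fifteen-membered ring, which is not a favorable closure. I can use the ordinary reasoning, then. Pendant amines undergo transamination, the liberated diamine leaves under vacuum, and bridges form. I expect Tg to climb until about stoichiometry and then stay flat.

I'll begin with the spectra, looking for loss of the ketoester bands around 1739 and 1714 cm⁻¹ and growth of the enamine bands around 1649 and 1597. Castor oil has esters of its own, so some absorption near 1739 will remain regardless.

Next I'll read through the weighing records. This hardener is not very volatile, and any left behind would soften the adhesive, so stripping to constant weight belongs in the written procedure.

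Then I'll extract the midpoint and width of each glass transition, using the same heating rate and thermal history throughout, and plot the midpoints against feed. The plateau temperature has to come from these sheets, since it depends on the resin and hardener.

For the routine cure check, I'll swell a piece made at the proposed feed beside a near-stoichiometric piece in the same solvent. Similar uptake would indicate similar crosslinking.

Finally, if 1.5 sits on the flat part of the plot with room for our dosing error on either side, I'll adopt it. The excess should cost only some hardener and oven time, and I see no reason to change diamines or cast a finer series.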